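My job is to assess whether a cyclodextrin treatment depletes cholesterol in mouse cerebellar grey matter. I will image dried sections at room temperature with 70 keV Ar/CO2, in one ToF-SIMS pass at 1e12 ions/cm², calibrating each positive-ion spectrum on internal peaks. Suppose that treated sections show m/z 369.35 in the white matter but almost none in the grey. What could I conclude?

A drifting mass scale could move the peak out of its window, but internal calibration covers that. More troubling is that I would be inferring absence from a technique that samples lightly. A delicate probe can leave its target unharmed and still collect too little of it to register.

Ar/CO2 shows very little cholesterol in cerebellar grey matter even without treatment, so I might credit the drug with a blank caused by the beam. Low fragmentation offers no assurance: 40 keV C60 fragments more and still gives more of this ion from dried brain, probably because each impact removes more.

I could not claim depletion, then. Nor would a blank with C60 settle it, as some labs barely see grey matter that way either. I will start with water clusters, which also appear less prone to matrix effects. On spare untreated tissue, I will compare beams at one dose over about five grey and five white areas. Only once control grey matter shows clearly will I interpret a loss in treated animals.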